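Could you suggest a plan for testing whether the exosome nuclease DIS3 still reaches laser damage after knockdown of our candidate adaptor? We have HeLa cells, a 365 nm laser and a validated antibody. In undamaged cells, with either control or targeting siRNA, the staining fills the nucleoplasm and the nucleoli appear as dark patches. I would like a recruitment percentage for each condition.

Use the standard sequence of sensitizing, irradiating and staining. Stripes can be missed when a protein is concentrated in nucleoli, as EXOSC10 is, because the nucleoli dominate the picture and probably leave little protein free. That situation calls for an hour of 40 nM actinomycin D to release it. Your DIS3 is already nucleoplasmic under both siRNAs, so the drug would only add nucleolar stress and a DNA intercalator to the experiment.

1. Give both sets of cells 10 µM BrdU overnight, and confirm the knockdown in a parallel sample.
2. Irradiate them with identical laser settings.
3. Fix every dish after the same interval. Thirty minutes is a reasonable starting point, and you can add earlier times.
4. Co-stain for DIS3 and γH2AX, and image with matched exposures.
5. Divide the number of γH2AX stripes containing DIS3 by the total number of γH2AX stripes, and multiply by 100. Examine 20–30 cells per preparation across three experiments.

You can then compare the two percentages directly.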